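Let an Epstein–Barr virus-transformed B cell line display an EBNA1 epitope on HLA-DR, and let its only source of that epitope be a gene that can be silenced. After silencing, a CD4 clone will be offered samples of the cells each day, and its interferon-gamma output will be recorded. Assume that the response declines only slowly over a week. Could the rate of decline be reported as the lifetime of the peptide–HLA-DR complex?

EBNA1 protein outlasts its synthesis and can keep supplying peptide. Thus display(t) = old(t) + new(t), and one curve cannot determine both terms.

Make old(t) undetectable. In these B cells, 20 minutes on ice in citrate–phosphate at pH 3.1 removes T cell-detectable epitopes from class II, including HLA-DR, just as from class I, and the cells survive. Neutralise, wash and reculture, fixing samples immediately and daily beside untreated cells.

Recognition rising from background now tracks new(t), which is substantial for EBNA1 here. Report the untreated decline as duration of presentation, and the recovery as evidence of resupply.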